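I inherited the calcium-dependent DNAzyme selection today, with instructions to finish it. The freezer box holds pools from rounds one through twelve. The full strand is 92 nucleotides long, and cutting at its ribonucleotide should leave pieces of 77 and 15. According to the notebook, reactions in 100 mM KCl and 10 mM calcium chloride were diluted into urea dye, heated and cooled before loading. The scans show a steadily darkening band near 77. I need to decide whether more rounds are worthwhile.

What I actually know is that something runs near 77. All that potassium went into the dye, and the cooling gave any guanine-rich strands the few minutes they need to fold. A compact, intact 92-mer could stay folded in the gel and would have been harvested just as faithfully as product. More rounds could simply enrich it further. I don't know how common that is, so I'll test this pool.

I'll elute the fast band, heat it free of salt, and rerun it straight away beside markers. If it returns to 92, it was never cleaved. I'll also label opposite sides of the site differently and look for the 15-mer separating from the 77-mer.

Whatever I find, my rounds will end with 20 mM EDTA, ethanol precipitation and a 70% ethanol wash. EDTA alone would leave the potassium behind. Pellets will go into 7 M urea with EDTA and no added salt, spend five minutes at 90 °C, and go directly into waiting wells. If round twelve is mostly folders, I'll restart from round two.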